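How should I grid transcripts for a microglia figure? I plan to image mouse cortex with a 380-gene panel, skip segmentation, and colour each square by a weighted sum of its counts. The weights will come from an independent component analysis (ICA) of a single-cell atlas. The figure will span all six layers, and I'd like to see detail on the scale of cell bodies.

Best answer: Fine squares leave few counts in each observation, which matters whenever an algorithm has to discover which variables belong together. Run ICA on cell-sized bins from a panel like yours and many components can describe just one gene, probably because a cell type's markers too rarely share a bin. For that job you would start near 40 µm and count the genes contributing to each component.

But that failure requires the signature to be learned from the bins, and yours comes from the atlas. No grid can change which genes it contains or how they are weighted.

So choose the width for the detail you want. Use squares of about 10 µm, roughly one cell body, apply the atlas weights, and plot the scores.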